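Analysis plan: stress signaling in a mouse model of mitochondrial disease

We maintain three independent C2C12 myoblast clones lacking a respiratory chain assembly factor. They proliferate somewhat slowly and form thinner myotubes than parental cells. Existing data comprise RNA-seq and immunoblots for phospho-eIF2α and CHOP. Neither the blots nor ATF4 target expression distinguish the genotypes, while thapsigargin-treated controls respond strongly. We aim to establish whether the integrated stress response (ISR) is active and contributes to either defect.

**Rationale.** The primary outcome will be ATF4 translation. Cells adapted to a mild, permanent defect can translate more ATF4 without visible changes in our existing markers. Thapsigargin does not validate those assays for small responses, so we will report them as unchanged but inconclusive.

**Samples.** Every line will receive a red fluorescent reporter preceded by ATF4's two upstream open reading frames. GFP, driven by a second copy of the same promoter, will correct for promoter activity and overall translation. Transduction will remain below 50%, with identical sorting throughout. Each line will receive vehicle, ISRIB to inhibit the response, or thapsigargin to verify inducibility. Titrations will start from 500 nM ISRIB for 24 hours and 250 nM thapsigargin overnight.

**Calculation.** On each of four days, we will acquire at least 5,000 single myoblasts per sample by flow cytometry and calculate each cell's red/GFP ratio.

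R = sample median ratio / same-day parental median ratio in vehicle

The day is the unit of replication, and variation between days will determine whether more are required.

**Decision rule.** Activation requires R reproducibly above 1 across clones, with a return toward parental values after both ISRIB and genetic rescue. Rescue will compare blue-tagged assembly factor with the blue fluorescent tag alone, within blue-positive cells.

**Checks.** We will plot both channels to identify increases caused solely by declining GFP. Because parental cells may also respond to ISRIB, we will report the genotype-by-treatment interaction. The approach has little validation and no established cutoff, so, material permitting, we will look for increased ribosome footprints on endogenous Atf4 without a corresponding mRNA increase.

**Phenotypes.** Proliferation and myotube width will each be tested under extended ISRIB treatment, since activation could explain one, both or neither.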